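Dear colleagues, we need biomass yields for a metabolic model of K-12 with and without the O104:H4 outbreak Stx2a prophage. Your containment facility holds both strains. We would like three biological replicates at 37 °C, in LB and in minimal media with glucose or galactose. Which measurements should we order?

Your model will treat missing biomass as biomass never made, while one strain carries something that can dissolve it afterwards. Unrecorded losses of that sort get charged to synthesis, so lysis would enter your fit as an inflated metabolic cost of the prophage.

In LB without inducer, expect this lysogen to follow its parent until about stationary phase, then fall to roughly 10-30% of the parent's final optical density, probably through induction. Please don't generalise that to other Stx2a phages, since 933W can show no detectable spontaneous release.

Order full 24-hour curves, with peak and final values reported separately. For all three media, add phage and chromosomal qPCR on exponential starters and final whole cultures. Keep an endpoint out of the fit if it follows a decline with a large copy increase, and estimate metabolic cost from minimal-medium defects that don't track phage copies.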